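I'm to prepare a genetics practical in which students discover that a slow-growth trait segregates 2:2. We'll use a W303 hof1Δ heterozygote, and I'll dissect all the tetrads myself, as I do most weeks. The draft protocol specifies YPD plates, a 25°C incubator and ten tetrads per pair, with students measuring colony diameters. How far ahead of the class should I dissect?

Beginners' needle work would normally be the risk, but I'm doing that part. What the schedule really assumes is that a cool incubator makes a sick mutant merely slow. That can hold on one medium and fail on another, and no head start helps a dead spore.

With this strain, YPD at 25°C kills the hof1Δ spores, though no one knows how. My students would find two colonies and two gaps, and infer a lethal mutation, with no mutant diameters to measure.

On synthetic glucose medium at 25°C, most of those spores grow into small colonies, which is what the exercise needs. I'll order nonselective synthetic complete plates with 2% glucose, checking for adenine, tryptophan, leucine, histidine and uracil, and dissect directly onto them. Four to seven days is a fair first estimate, so I'll start a week ahead and watch the growth. Any patches or marker tests that the students make will go on synthetic medium at 25°C too.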